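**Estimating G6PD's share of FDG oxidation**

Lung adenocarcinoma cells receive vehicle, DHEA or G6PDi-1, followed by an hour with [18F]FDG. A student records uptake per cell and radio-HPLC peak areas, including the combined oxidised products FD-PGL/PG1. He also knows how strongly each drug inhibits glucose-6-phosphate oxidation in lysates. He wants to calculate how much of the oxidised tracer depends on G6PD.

A quick subtraction of treated from untreated values could give G6PD a negative share even when most of the product depends on it. To see why, estimate product per cell as

P = U × A / T,

where U is uptake per cell, A is the FD-PGL/PG1 area, and T sums all peaks at least five times background. In a simple model,

dP/dt = kS − rP,

where S is available FDG-6-phosphate, k describes its oxidation, and r describes product removal.

A glucose-6-phosphate assay measures none of these terms, so it cannot fix the sign of the change. Indeed, both drugs can elevate U and P. Probing k requires lysates given FDG-6-phosphate, with and without each drug.

Because drugs may also shift S or r, attribution requires reducing the protein itself in intact cells. Knock down G6PD and hexose-6-phosphate dehydrogenase independently, confirm by immunoblot, and calculate for each

D = 1 − P(knockdown) / P(control).

Expect this dependence to be substantial for G6PD and near zero for the other enzyme. Support is sparse and varies across laboratories, so measure both values in your line.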